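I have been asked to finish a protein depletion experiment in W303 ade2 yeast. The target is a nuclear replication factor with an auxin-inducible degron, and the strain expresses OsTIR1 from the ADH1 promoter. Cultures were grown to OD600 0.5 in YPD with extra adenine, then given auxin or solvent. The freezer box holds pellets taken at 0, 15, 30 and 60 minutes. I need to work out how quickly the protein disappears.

Does the medium matter here? It would if I were using mitochondrial mf-Lon, which in ade2 cells gives detectable degradation only after adenine becomes scarce and growth slows. But this strain uses TIR1 to send its target to the proteasome, and auxin triggers that in well-fed, growing cells. These pellets are suitable.

I'll blot them, normalize each target band to total protein and divide by the value at time zero. Plotting the auxin series beside the solvent series will show when half the protein has gone and whether auxin is responsible.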